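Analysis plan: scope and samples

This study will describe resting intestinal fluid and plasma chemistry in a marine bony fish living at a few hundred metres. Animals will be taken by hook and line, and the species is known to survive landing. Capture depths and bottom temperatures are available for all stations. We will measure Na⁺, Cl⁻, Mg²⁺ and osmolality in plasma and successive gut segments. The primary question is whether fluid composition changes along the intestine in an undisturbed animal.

The conventional analysis treats fish dissected on deck as resting animals, but the ascent probably drives seawater into the gut, with or without a swim bladder. The resulting high anterior NaCl and low Mg²⁺ can be mistaken for an absorption gradient.

Our primary estimates will therefore come from fish held quietly in aerated seawater at bottom temperature. Because the necessary recovery time is unknown, we will sample between nine days and seven weeks and look for a plateau. Fish will be unfed and unhandled for the final four days. An identically processed deck group will represent the post-capture state, and gut contents will be recorded throughout.

We will model group, segment and their interaction, with a random intercept for fish. A gradient confined to deck fish will not count as resting absorption. Anterior osmolality about 100 mOsm/kg above plasma, with high Na⁺ and low Mg²⁺, will flag likely intrusion. We will approximate the seawater fraction from Na⁺ as (deck − recovered)/(seawater − recovered). Since recovery occurs at surface pressure, we cannot exclude a true depth effect.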